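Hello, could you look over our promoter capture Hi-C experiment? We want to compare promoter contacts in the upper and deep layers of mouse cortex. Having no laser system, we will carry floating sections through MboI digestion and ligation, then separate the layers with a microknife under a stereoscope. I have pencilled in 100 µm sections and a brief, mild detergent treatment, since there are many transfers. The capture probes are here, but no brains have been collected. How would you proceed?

The change that matters most is to cut at a tenth of your planned thickness. MboI digests fixed sections poorly above roughly 10 µm, and capture cannot enrich junctions that never formed. Properly fixed thin sections survive both handling and hot detergent.

1. Fix small blocks for 4 h at 17°C in 1% paraformaldehyde, and quench with glycine. Much shorter fixation can leave tissue too soft, while days in 4% obstruct digestion.
2. Check that micrococcal nuclease gives clear nucleosomal bands. This assesses fixation only, because it also digests sections too thick for MboI.
3. Cut **8–10 µm** vibratome sections in ice-cold PBS, beginning at 0.5 mm/s and 0.75 mm amplitude.
4. Lyse for 20 min on ice in buffer with 0.2% Tween-20.
5. Replace your mild treatment with 1.2% SDS for 1 h at 65°C, since longer exposure helps digestion. Follow with 1% Triton X-100 for 15 min at 37°C.
6. Incubate with MboI overnight at 37°C. Allow 2 h at 37°C for biotin fill-in and 8 h at 25°C for ligation.
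7. Stain, separate the layers, reverse the crosslinks and purify the DNA for library preparation and capture.

Pilot this first with sections of 10, 20 and 50 µm. The protocol works in cortex, but the thickness limit comes from liver with one enzyme and one fixation. On a gel, MboI should turn the DNA into a shorter smear, and ligation should bring back a sharp high-molecular-weight band.

When collecting, count two nuclear profiles per cell, because the blade cuts through nuclei. DNA mass divided by 6 pg gives diploid equivalents. Around 1,500 equivalents support an ordinary 40 kb map, so pool considerably more for promoter-level work.

Finally, sequence a little library before using your probes. Aim for about two-thirds or more valid pairs after deduplication, with roughly four-fifths of those within chromosomes.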